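Five grams of urea per litre can change the verdict on a bacterial strain. In oxygen-limited fermentors without it, Corynebacterium glutamicum lacking lactate dehydrogenase grows much worse than its parent, and a superior producer may be discarded. Urea restores growth, possibly by providing nitrogen or carbon dioxide.

The general point is that a thriving control shows a recipe to be sufficient only for the control.

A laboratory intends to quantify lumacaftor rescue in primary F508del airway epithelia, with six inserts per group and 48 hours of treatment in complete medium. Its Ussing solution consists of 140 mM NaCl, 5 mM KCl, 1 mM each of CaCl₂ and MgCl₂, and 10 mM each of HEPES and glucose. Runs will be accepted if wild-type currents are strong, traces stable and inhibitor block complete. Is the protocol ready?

The only evidence that this spare solution supports full activity will come from normal cells. A requirement peculiar to the mutant would slip through every acceptance test. Wild-type epithelium thus stands where the parent bacterium stood, and the absent ingredient is phosphate. Expect convincing traces that show less than half the rescued current otherwise obtainable. Unlike urea, phosphate probably acts on channel opening, and supplying it during growth is no substitute for having it in the chamber.

The solution must change, because omitting phosphate lowers corrected F508del current without measurably lowering wild-type, and so understates percentage rescue. Replace the KCl in both baths with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, which provide almost the same potassium. Leave the NaCl in place, since apical sodium is essential to the effect. Add calcium from a separate stock, adjust to pH 7.4 at 37°C, and confirm that the mixture stays clear.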